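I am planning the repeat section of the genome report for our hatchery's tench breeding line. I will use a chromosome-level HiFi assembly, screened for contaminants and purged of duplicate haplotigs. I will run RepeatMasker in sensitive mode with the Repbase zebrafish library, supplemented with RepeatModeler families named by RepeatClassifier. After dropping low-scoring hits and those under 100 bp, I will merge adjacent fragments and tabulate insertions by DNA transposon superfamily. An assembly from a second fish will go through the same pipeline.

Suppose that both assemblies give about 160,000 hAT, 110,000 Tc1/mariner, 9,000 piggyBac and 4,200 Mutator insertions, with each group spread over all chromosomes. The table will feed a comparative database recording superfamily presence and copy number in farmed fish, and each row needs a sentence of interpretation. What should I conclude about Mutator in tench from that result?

The 4,200 Mutator insertions are really 4,200 matches to library sequences that carry the name Mutator. RepeatMasker passes on whatever label a consensus has, and RepeatClassifier names new families by resemblance to known repeats, so both routes could inherit the same mistake. Abundant hAT and Tc1/mariner elements are expected in a relative of zebrafish. Mutator is less securely established in vertebrates, and my row would become a presence record that others reuse.

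Contamination is an unlikely explanation, given the screening and the spread over all chromosomes. Purging haplotigs and merging fragments should limit double counting, and my score and length filters should remove most chance matches. I am therefore fairly sure these are real repeated sequences in tench.

None of that tests their name, however. A nonautonomous element may have been assigned to Mutator on slight evidence, or a consensus may contain a piece of some other common repeat. Just one or two such entries could produce thousands of long, strong hits on every chromosome. The second fish would reproduce the error because it shares both the ancestral repeats and the library. Nor does a count approaching half that of piggyBac help, since all those copies could rest on a single classification.

What would distinguish the readings is evidence specific to the superfamily. A true Mutator family should be traceable to a transposase with the appropriate DDE catalytic domain, ideally in copies with terminal inverted repeats and target site duplications of about nine bases. Hits piled on one noncoding stretch of a consensus would suggest a borrowed label. Old copies can lose these features, so failing to find them would leave presence unproven without establishing absence.

I cannot conclude from this result that tench has Mutator elements, and I think misclassification is a substantial risk. Before submitting, I will inspect the consensuses supplying most of the hits for those diagnostic features. Unless they hold up, I will count the copies as unclassified repeats, and the row will read, "About 4,200 repeats per assembly match sequences labeled Mutator, but the presence and copy number of this superfamily in tench are unconfirmed."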